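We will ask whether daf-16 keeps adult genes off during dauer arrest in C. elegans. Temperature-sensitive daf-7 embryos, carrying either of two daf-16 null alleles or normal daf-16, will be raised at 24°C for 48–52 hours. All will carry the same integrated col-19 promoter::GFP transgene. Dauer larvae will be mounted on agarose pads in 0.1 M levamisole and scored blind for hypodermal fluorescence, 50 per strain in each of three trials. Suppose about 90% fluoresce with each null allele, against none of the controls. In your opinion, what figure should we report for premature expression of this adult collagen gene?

The score measures how many larvae activate the col-19 promoter transgene. An integrated array could escape repression while the native gene stays silent, since it has a different chromatin setting and may lack some regulatory sequences. However, this reporter is a well-established marker of adult hypodermal fate, and the identical insertion is silent in the controls. An artefact would require daf-16 loss to activate the array selectively in nearly every animal, which is less likely than real promoter derepression. Agreement between two null alleles also argues against a background mutation. Native transcript measurements would be needed to state how much col-19 RNA is made.

Staging is another possible concern, because daf-16 mutants could escape arrest and express col-19 as normal adults. Yet daf-7 drives dauer formation even without daf-16, although the dauers are partial, and larvae selected by dauer morphology are readily distinguished from adults. Misidentification could not plausibly account for 90%.

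The figure to report is about 90% of dauers with premature hypodermal col-19p::GFP expression for each null allele, against 0% of controls, with 150 animals per strain. This is the penetrance of reporter expression, and it supports the conclusion that daf-16 keeps this adult programme marker off during dauer.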